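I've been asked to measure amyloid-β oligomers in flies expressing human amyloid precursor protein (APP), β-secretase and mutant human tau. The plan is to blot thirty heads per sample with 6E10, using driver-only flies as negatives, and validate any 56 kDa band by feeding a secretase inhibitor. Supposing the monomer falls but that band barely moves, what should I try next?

A higher dose is tempting, but I would be assuming that everything at one gel position is one substance. When two species overlap, the reading is their total, and a change in one can be buried under the other. Analysts measuring a minor cyanobacterial toxin meet this when isomers with the same mass and retention time pad the figure unnoticed.

In my flies the padding could be human tau, which is about the right size and which the driver-only controls lack. I would overestimate oligomers and might call them drug-resistant.

Mouse brain with mutant human tau but no human APP can give a 6E10 band at roughly 55 kDa. Cross-reaction with tau is only the proposed cause, and in flies it is just my suspicion. So I'll set up a tau-only cross now, with the same driver, tau insertion, temperature and age. A duplicate blot for human tau must show at least as much there as in my experimental flies. A 6E10 band in that lane cannot be human amyloid-β. If I see one, I'll keep the matching band out of my totals and compare tau-depleted with mock-depleted extract.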